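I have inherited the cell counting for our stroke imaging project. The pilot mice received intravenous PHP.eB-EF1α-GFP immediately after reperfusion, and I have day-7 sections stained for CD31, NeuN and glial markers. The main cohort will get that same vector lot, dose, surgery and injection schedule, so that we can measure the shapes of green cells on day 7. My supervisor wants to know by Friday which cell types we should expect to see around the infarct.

My first question is whether this pilot represents the animals we will actually image. A GFP-only pilot can mislead when it stands in for a vector carrying something active, especially a transcription factor, because cargo can change which cells end up labeled even with the capsid and promoter fixed. Healthy pilot animals can mislead too, since stroke can shift PHP.eB labeling strongly toward endothelium. In either case I would need new mice given the real construct in the real model.

Here, though, the GFP vector is the real construct. The main cohort gets the same lot after the same injury, with matching dose and timing, and is examined on the same day. Nothing is standing in for anything else, so these sections answer the question.

I will score GFP-positive cells against each marker, keeping core, peri-infarct and contralateral fields separate. Then I will send percentages and densities, with the spread between mice, as our forecast for the main cohort. No further pilot is needed.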